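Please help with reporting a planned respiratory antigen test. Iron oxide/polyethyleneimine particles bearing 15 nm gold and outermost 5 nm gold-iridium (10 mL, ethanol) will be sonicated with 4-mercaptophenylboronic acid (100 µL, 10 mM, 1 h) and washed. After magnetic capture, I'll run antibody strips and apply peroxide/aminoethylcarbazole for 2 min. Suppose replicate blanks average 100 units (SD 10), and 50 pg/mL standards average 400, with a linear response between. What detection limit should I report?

Let's put the calibration on the board first. The signal rises from 100 to 400 units over 50 pg/mL, so our slope is 6 units per pg/mL. Three blank standard deviations make 30 units, placing the detection threshold at 130.

Before we convert that, we should consider what the thiol does to the catalyst. Mercaptophenylboronic acid attaches through sulfur to the same gold-iridium surface that must activate peroxide. We add 1 µmol, giving about 0.1 mM, which could cover a substantial share of the metal, depending on particle loading. Some loss of activity compared with uncoated particles is quite plausible.

But how would that change our answer? The blanks and standards are measured with the finished, coated particles and the same two-minute development. Whatever activity the thiol costs is already included in the slope and the noise, and we still have a net signal thirty times the blank SD at 50 pg/mL. To invalidate the calculation, blocking would have to differ between standards and samples, or bend the response near zero. We have the same washed preparation throughout and a stated linear response, so neither is indicated. A lighter coating might improve sensitivity, but that would be a different assay with its own limit.

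We therefore report a detection limit of 5 pg/mL, calculated as 3 × 10 / 6, and state that it uses the blank mean plus three standard deviations, corresponding to 130 units. We should describe it as the calculated analytical limit in the matrix used for the standards, with magnetic capture and two minutes of peroxide/aminoethylcarbazole development. No correction for the thiol coating is needed.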